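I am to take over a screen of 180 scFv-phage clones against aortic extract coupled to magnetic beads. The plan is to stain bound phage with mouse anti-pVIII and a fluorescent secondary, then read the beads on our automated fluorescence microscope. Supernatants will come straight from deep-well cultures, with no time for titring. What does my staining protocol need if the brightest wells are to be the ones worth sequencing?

Phage particles can brighten beads without displaying any scFv. My wells will differ in yield, so a generous producer could pass for a binder.

My instinct is to pellet the beads and clear the supernatant first. But in flow cytometry of beads carrying atherosclerotic rabbit aorta extract, spinning before anti-pVIII makes background climb and scatter at high titre. Leaving the spin and wash until afterwards holds it low from 10^8 to 10^10 pfu/mL. That is unproven for a microscope readout, so I will start with that order and check it.

After overnight binding at 4°C, I will pipette anti-pVIII into the undisturbed mixture to 1 µg/mL and allow an hour at room temperature. Then come ten minutes at 8,000 × g, one PBS wash and the secondary.

My first plate will carry scFv-free phage at 10^8, 10^9 and 10^10 pfu/mL, plus a known binder. If the controls stay evenly dim and the binder stands out, I will image all 180 clones this way.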